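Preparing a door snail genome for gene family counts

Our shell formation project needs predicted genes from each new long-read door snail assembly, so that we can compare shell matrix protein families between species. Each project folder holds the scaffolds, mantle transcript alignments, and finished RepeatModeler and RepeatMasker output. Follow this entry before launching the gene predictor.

1. Do not submit RepeatMasker's FASTA as it stands. That workflow can leave most long tandem arrays unmasked, and the predictor would treat them as ordinary sequence.
2. Hardmask interspersed repeats in a scratch copy, so the next search skips them.
3. Run Tandem Repeats Finder on the copy with `2 7 7 80 10 50 500 -d -h -l 10`. This step matters most, because in a satellite-rich genome it can recover a sizable fraction of the assembly.
4. Combine the hits, as zero-based BED, with all RepeatMasker intervals, and merge them to remove overlaps. Record their fraction of the assembly as total repeat content.
5. Run `bedtools maskfasta -soft` on the original with those intervals, and predict genes from the result. Lowercase flags repeats while preserving the sequence.
6. Verify that transcript-supported coding exons are largely spared, especially as shell proteins can be repetitive. The effect on prediction accuracy is untested, so check models against the transcripts.
7. If you also report transposon classes, add HiTE and give ranges, because pipelines with similar interspersed totals can divide them differently.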